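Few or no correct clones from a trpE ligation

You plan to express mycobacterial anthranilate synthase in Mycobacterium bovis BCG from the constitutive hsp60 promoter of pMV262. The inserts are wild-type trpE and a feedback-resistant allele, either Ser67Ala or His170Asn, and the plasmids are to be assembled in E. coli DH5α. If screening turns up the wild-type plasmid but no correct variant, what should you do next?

Change the host that receives the ligation. Both variants consistently fail to clone in DH5α in this vector, even though the wild type clones. Toxicity from unregulated enzyme activity is the likely, but unproven, reason. Repeating the transformation wastes time, and dropping the allele discards a construct that BCG accepts.

1. Prepare electrocompetent BCG.
2. Treat cut pMV262 with 0.5 µL alkaline phosphatase for 30 minutes to suppress self-ligation. Clean it up and ligate the variant insert.
3. Desalt the reaction and electroporate it directly into BCG. Start from the customary 2.5 kV, 25 µF and 1,000 Ω, using a 0.2 cm cuvette.
4. Allow recovery in broth without antibiotic, then spread the entire culture on 7H11 agar with 25 µg/mL kanamycin. Incubate for three weeks at 37°C.
5. Screen by colony PCR spanning the vector-insert junctions, since internal primers also amplify chromosomal trpE. Confirm by restriction digestion and sequencing.

This procedure produces correct clones of either allele. Use it for the variants, and keep building the wild-type plasmid in DH5α.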